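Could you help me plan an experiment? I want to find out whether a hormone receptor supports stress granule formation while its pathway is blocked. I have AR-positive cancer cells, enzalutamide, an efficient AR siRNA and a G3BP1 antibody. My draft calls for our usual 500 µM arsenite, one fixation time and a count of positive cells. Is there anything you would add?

I would change the stress before adding anything. Your dose is some 25 times my starting point and could make a real supporting role look like none. Around 20 µM, arsenite should induce granules only in cells that enzalutamide has sensitized. Past roughly 100 µM, AR knockdown stops making a difference.

1. Expose control-siRNA cells to vehicle or 10 µM enzalutamide for a day, then to 0, 10, 20, 50 or 100 µM arsenite for an hour.
2. Pick the smallest dose that gives clear granules in the drug arm while the vehicle arm stays quiet. Check that drug alone is quiet too. Aiming for a half-maximal vehicle response would overshoot.
3. Apply that combination to both siRNA groups, and fix sister wells at 30, 60 and 75 minutes.
4. Look for a knockdown deficit at the first two times that fades by the third. This would mean that AR speeds assembly without being required.

These values have a slim basis, one prostate line and one siRNA, so let your controls set the schedule and include a second siRNA.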